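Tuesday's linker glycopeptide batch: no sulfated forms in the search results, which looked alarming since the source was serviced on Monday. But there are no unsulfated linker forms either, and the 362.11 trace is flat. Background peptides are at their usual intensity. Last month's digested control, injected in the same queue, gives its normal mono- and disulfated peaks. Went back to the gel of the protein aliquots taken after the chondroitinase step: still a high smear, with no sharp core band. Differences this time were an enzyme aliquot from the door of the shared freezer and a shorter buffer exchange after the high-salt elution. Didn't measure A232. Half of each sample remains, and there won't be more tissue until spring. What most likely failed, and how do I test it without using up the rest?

The chondroitinase step most likely failed. The persistent smear and missing 362.11 mean the chains are still long, and the normal control clears the source. My first suspect is the freezer-door enzyme, followed by inhibition from leftover salt, and both could have contributed.

I can separate them without using any sample. I'll digest commercial chondroitin sulfate A at about 0.5 mg/mL in 50 mM Tris, 60 mM sodium acetate, pH 8, comparing suspect and fresh enzyme at about 10 mU/mL. I'll repeat both in blank elution buffer taken through Tuesday's shortened exchange, include no-enzyme blanks, and follow A232 for 30 to 60 minutes at 37 °C. If only fresh enzyme works in clean buffer, the aliquot is bad. If fresh enzyme slows in the mock buffer, salt is a problem.

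Either way, I'll then take about 5% of one sample through a full buffer exchange, checking that the filtrate's conductivity matches the buffer, and digest it with proven enzyme. A collapsed smear and sharp core band, followed by the return of 362.11, would justify processing the rest. If the smear persists, I'll spike in chondroitin sulfate to check for inhibition and, if that digests, try heparin lyases in case the smear is heparan sulfate.

Meanwhile, the remaining halves stay at −80 °C. I'll also keep Tuesday's leftovers and any C18 flow-through, since their undigested chains may be recoverable by desalting and redigesting.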